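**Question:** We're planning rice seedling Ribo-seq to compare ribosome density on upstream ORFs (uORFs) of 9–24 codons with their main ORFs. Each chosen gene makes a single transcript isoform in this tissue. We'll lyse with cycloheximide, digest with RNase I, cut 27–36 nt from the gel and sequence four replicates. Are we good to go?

**Best answer:** Alternative leaders would normally be the first worry, but your single isoforms dispose of that.

That leaves a purification step which assumes everything of interest is about one size. Wherever a second size exists and is unevenly distributed, the regions richest in it get shortchanged.

Plant ribosomes do leave a second footprint, about 21–25 nt, when the A-site is vacant, even with cycloheximide. It can be enriched near starts and, less certainly, at stops and in leaders. If that holds in rice, your uORFs will look less occupied relative to their main ORFs than they are, though perhaps not by much. Support comes largely from one lab's Arabidopsis and maize data, with mixed results elsewhere, so treat it as something to test.

Change the cut to 20–38 nt before you run. Define short and long classes from read ends around stop codons, and check that both are periodic. Then report each ratio for short, long and combined reads, so that you can see what the narrower cut would have cost.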